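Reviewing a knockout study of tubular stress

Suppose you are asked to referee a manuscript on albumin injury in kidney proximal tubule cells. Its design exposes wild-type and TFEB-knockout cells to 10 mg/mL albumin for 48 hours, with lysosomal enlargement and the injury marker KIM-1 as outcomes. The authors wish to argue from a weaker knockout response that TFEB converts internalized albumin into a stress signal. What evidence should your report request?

The central request is a measurement of albumin inside both lines. The claim concerns internalized protein, whereas the design fixes only the concentration in the medium. A cell that holds less albumin may show less stress with its signaling fully intact.

There is precedent for unequal loading. Mouse fibroblasts lacking TFEB and TFE3 can accumulate less dextran and gain no detectable cholesterol from a lipid treatment that loads and injures wild type. Their albumin uptake, however, is only slightly reduced, and findings on uptake differ among laboratories. Tubule cells lacking TFEB alone may well load normally, and the authors should establish whether they do. Set out the work in order.

1. Ask for cellular albumin at 48 hours, after removal of surface-bound protein. For each line, the load is albumin per milligram of cell protein in treated cultures minus that in vehicle cultures.

2. Request dextran accumulation as a companion measurement, with the verdict resting on albumin. Tracers can disagree with each other, and receptor abundance is no substitute: in the fibroblasts, some scavenger receptors rise while another falls.

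3. If the loads are alike, accept the equal-dose comparison.

4. If the knockout contains less, ask the authors to attempt a match by varying dose and duration, including higher knockout doses and a vehicle control for every condition. They should compare stress at shared loads, ideally several. A response that remains weaker there supports their claim.

5. If no shared load is attainable, suggest a different delivery route, or albumin loading followed by TFEB depletion.

The authors may also narrow their conclusion to TFEB's overall contribution to albumin injury, uptake included, for which their design is appropriate. For the claim as written, recommend revision, and make acceptance conditional on a comparison at similar internal albumin levels.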